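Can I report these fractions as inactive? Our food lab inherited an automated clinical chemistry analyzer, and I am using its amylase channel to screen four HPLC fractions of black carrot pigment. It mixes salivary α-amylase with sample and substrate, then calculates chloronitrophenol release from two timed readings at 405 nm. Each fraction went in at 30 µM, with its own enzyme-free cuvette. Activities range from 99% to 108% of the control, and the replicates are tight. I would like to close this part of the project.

The usual practice is to subtract the blank and call anything matching the control inactive. However, black carrot preparations, even after HPLC, can inflate apparent chloronitrophenol release enough to conceal inhibition of roughly 10–25%. Co-purified compounds may strengthen the product's absorbance. That explanation is unproven, but a cuvette without enzyme contains no product and would miss such an effect. Your analyzer relies on the same signal as a plate reader, so these results are inconclusive.

What settles the question is a rate measured without light. Use single-injection isothermal titration calorimetry:

1. Fill the cell with about 1 mM substrate, alone or with 100 µM of a fraction, and equilibrate at 37 °C.
2. Inject enzyme once, to about 5 nM. Record baseline-corrected power P(t) until it returns to baseline, adjusting the enzyme amount so that inhibited runs finish.
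3. Integrate to get cumulative heat Q(t) and total heat Qtot. For starting substrate concentration S0, calculate the rate v = S0 × P(t)/Qtot and remaining substrate S = S0 × (1 − Q(t)/Qtot).
4. Plot v against S. An inhibitor lowers the initial power and lengthens the reaction, while total heat should stay near the control's.
5. Repeat at your 30 µM, since inhibition at 100 µM alone could be a dose effect. If only calorimetry detects inhibition at 30 µM, rank by calorimetry.

On the analyzer, stay at or below about 50 µM and give the pigments an hour at assay pH first. Run product standards with and without each fraction at matched pH, and convert rates with the matching slope if the slopes differ. This correction has not been validated.

Findings on black carrot vary between labs, and some fractions may truly be inactive. Check yours by verifying their concentrations and running commercial cyanidin-3-glucoside at equal concentration with the same enzyme, substrate, and pH.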